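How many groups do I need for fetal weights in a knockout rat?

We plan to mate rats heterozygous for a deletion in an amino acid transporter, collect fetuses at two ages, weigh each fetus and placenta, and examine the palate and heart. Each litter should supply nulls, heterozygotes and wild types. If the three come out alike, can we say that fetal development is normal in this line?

**Best answer**

You need a fourth group: fetuses of two wild-type parents. Siblings can match because something has affected them all.

That happens in one Dio3 mouse line on C57BL/6J. Around embryonic day 14.5, all genotypes from heterozygous parents are similarly underweight, and some wild types have palate and heart defects. Whether this extends to rats or your gene is unsettled, so start with the same design and check your own baseline.

For both ages, run wild-type × wild-type matings alongside the intercrosses, using breeders from your colony matched for age and parity. Weigh and score all four groups, and never pool the two kinds of wild type. At each age, compare littermates for the effect of fetal genotype, then compare crosses for anything the whole litter shares.

If the wild-type groups differ, recheck using litter means from tightly timed matings, with your heterozygotes' wild-type siblings as control breeders. Report both baselines if the gap holds. Book the extra matings now, so that both crosses are collected together.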